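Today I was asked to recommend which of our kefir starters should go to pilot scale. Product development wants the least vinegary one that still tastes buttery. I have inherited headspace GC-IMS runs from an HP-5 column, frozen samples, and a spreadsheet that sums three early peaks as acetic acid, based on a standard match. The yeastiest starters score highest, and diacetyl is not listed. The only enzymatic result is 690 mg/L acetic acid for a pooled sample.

My recommendation depends on what that sum measures. On a 5%-phenyl phase like this, two supposed acid peaks could be ethyl acetate and the third diacetyl. The acid itself may give nothing at around 700 mg/L, so the pooled result cannot validate the labels. I could end up rejecting a starter for its butteriness. Not every lab sees this overlap, so I need evidence from our instrument.

I will begin with individual standards of all three compounds, plus ethanol, whose tails can run for 100 seconds or more near 1.05 and 1.14 times the reactant ion drift time.

Next comes the test that matters most. I will assay each kefir, then run a similar low-yeast ferment with at least as much acid as the top scorer. Failing that, I will spike a kefir and match its pH to the original. If the peaks neither appear nor grow, I will drop the sum, tentatively rename only the peaks our aroma standards match, and note the overlaps.

I also want GC-MS, especially as diacetyl is comparatively easy to confirm. I must check the scan range, because starting above m/z 47 loses 43 and 45 for the acid and 43 for the ester.

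If diacetyl overlaps the acid, I need them apart before scoring butteriness. Hardware allowing, I will take 50 ppm acid with 0.1 ppm diacetyl through drift tube settings from 60 to 140 °C. Warming shortens diacetyl's drift time relative to the acid, so I will look throughout for fresh overlaps and a mixed dimer. To limit noise I will keep the lowest setting that separates them, possibly about 120 °C. Otherwise I will use a polar column. Then I will repeat the standards under those conditions and verify separation in our most alcoholic kefir, with a separate check on ethyl acetate.

Unless the acid peaks prove real, I will shortlist starters using enzymatic acid values and confirmed diacetyl signals.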